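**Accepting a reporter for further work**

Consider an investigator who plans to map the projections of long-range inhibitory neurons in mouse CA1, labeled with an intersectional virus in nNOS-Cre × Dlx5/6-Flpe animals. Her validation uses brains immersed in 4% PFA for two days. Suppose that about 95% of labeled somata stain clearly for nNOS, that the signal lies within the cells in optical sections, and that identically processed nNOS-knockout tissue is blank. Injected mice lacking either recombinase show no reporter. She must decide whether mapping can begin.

The label should be accepted on this evidence. Fixation becomes a concern when overlap is poor. In these hippocampal neurons, prolonged immersion in 4% PFA commonly leaves only about a third of somata detectably positive, which can be mistaken for faulty targeting. The remedy in that event is to drop-fix fresh brains in 1% PFA for less than 24 hours and to examine dendrites as well as cell bodies.

Here, however, nearly every soma is already positive. Loss of signal turns true positives into apparent negatives, and it cannot manufacture agreement between reporter and stain. Whatever explains the unusually good detection in her hands, any remaining loss would only make her figure an underestimate. The blank knockout tissue shows that the staining depends on nNOS, and the recombinase controls address leak separately.

A second cohort with lighter fixation could add at most about five percentage points and would not alter the conclusion. She should report the overlap together with her fixation conditions and controls, and proceed to map the projections.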